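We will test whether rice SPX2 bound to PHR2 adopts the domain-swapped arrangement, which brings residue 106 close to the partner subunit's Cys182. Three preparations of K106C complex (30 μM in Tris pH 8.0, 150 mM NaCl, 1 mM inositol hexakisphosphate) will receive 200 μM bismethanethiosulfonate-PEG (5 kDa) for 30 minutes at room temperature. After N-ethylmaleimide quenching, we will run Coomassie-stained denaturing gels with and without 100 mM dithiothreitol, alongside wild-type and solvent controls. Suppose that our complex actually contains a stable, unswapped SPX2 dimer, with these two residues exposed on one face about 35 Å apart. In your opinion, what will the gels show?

Your readout depends on how far the reagent can reach. A 5 kDa PEG has about 110 repeat units, giving a typical end-to-end distance of roughly 50–60 Å and an extended length near 400 Å. Two exposed cysteines 35 Å apart on one face are comfortably within range. Once one end attaches, the other meets the second cysteine at a rough effective concentration of 1 mM, so closure should compete well against capping by 200 µM free reagent.

Could collisions between separate complexes also produce links? They could, but 30 µM is far below that local concentration, so they should contribute only a minor ladder. The PEG also adds bulk and migrates anomalously, so singly modified or internally looped monomers will run above their true mass and could be mistaken for other species.

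I expect the nonreducing K106C lanes to show a substantial, probably broad, crosslinked SPX2 dimer band in all three preparations, alongside PEG-modified monomer. Dithiothreitol will cleave the disulfides and restore ordinary monomer. Solvent controls should show little dimer, and wild type should show less, although its native cysteines may acquire PEG or be bridged too.

That is the pattern you would expect from the swapped dimer, even though yours is unswapped, and these controls will not expose the false positive. To distinguish the arrangements, use a short bismethanethiosulfonate spanning roughly 5–10 Å, or direct disulfide formation, with a C182S control and a dilution series. The unswapped dimer should then give little or no 106–182 crosslink.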